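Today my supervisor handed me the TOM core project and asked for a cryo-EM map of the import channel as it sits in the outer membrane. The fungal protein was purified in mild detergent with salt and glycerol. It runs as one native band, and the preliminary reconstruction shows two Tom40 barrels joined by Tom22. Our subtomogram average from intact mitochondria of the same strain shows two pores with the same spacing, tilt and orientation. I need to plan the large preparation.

Two barrels in one micelle make me ask when they came together. If they had met only after solubilization, as inverted SAM complexes do through their edge strands, the contact could distort the structure. That would be a reason to try arginine during extraction and affinity purification.

The tomography answers the question. Those mitochondria never saw detergent, yet they contain the same arrangement as our purified particle. The pair is native, and it is exactly what I have been asked to solve. Trying to enrich single barrels would work against that goal.

My plan is to scale up the existing recipe, holding the ratio of detergent to protein constant and keeping everything cold. I will pool the two-pore peak from gel filtration, confirm that Tom22 and the small Tom subunits are still present, and concentrate it for freezing. In processing, I will box both pores together, begin without symmetry and impose a twofold axis only if the halves agree. The finished model can then be fitted into our membrane average.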